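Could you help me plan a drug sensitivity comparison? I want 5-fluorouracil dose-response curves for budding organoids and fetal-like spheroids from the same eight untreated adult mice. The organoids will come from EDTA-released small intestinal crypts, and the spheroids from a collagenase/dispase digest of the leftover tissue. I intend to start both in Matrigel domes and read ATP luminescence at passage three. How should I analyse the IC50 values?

Start the digest cells on top of set Matrigel and let them attach before covering them, because your analysis needs complete pairs. Starting in domes could leave you with only two or three.

For each 24-well culture, gel 150–200 µL Matrigel, then pipette on washed cells in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium. After an hour in the incubator, aspirate gently and overlay 100–150 µL Matrigel. Once it hardens, supply 500 µL ENR with 10 µM Y-27632, moving to basal medium two days later. Simply putting a gel layer under your domes would skip the attachment that matters. This advantage has not been widely replicated, so check it by dividing a few pilot digests between formats.

Crypts can go directly into domes with ENR, and spheroids can move to domes at first passage. Before dosing, confirm by microscopy and epithelial markers that mesenchyme has gone, since it would contribute ATP.

Then fit a curve for each line and analyse the within-mouse differences in log IC50. Those differences may reflect medium and lineage as well as the fetal-like state.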